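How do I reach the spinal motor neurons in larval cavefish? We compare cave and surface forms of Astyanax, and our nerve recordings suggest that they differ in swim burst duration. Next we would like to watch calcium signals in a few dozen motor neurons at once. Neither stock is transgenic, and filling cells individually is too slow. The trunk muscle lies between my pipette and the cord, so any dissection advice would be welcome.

Try stopping as soon as the skin is off. In young zebrafish larvae, soaking intact muscle in an AM indicator labels most nearby motor neurons and few other neurons, sensory cells included. Uptake seems to occur through motor axons, so digging toward the cord could destroy the entry route while exposing interneurons.

Make a stock from 50 µg of Calcium Green-1 AM and 20 µL of 1:4 Pluronic F-127:DMSO, and use it at 1:50 in Ringer's. Anesthetize the larva, peel both sides of the midtrunk, and leave it in dye, covered, for a whole hour. A quick soak may not brighten the somata enough. Rinse thoroughly, paralyze, wash off the anesthetic, and film at about 20 Hz with your nerve electrode in place.

Treat this as a pilot, because support is modest even in zebrafish and comes from a stand-in dye. Ventral cells that flash during swimming are plausible motor neurons, but some interneurons look the same. Check overlap with an independent motor neuron label in both forms, so that a loading difference is not mistaken for a recruitment difference.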